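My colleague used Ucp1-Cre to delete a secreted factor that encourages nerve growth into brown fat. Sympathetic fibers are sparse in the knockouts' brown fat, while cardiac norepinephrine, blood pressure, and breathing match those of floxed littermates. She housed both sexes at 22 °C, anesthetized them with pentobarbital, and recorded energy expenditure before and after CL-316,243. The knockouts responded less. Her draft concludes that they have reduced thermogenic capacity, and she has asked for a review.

A quick dismissal of this result as an anesthesia artifact would throw away a sound measurement. That objection applies to animals with sympathetic impairment throughout the body, which probably cannot raise oxygen delivery enough under pentobarbital. Here the nerve loss is in the fat, and the cardiac and respiratory measurements are normal. Her choice of assay stands, and an awake repeat is unnecessary.

She should finish in the ordinary way, confirming each of these steps against her records.

1. Each mouse is weighed and receives the same approved pentobarbital dose per kilogram, with genotypes interleaved across runs.
2. The animal rests in a calorimeter at about 33 °C, with breathing and anesthetic depth monitored, until its baseline is steady.
3. CL is given subcutaneously at 1 mg/kg, and recording continues through the plateau.
4. Induced energy expenditure (EE) is calculated as the plateau mean minus the baseline mean, with windows defined identically for both genotypes.
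5. The model `induced EE ~ genotype * sex + body mass` is fitted, and genotypes are compared within each sex.
6. Depot mass, UCP1, and respiratory chain proteins are measured, along with respiration in freshly digested tissue, to tie the whole-animal deficit to brown fat.

The one change I would request is in the conclusion, which should say that capacity is reduced in mice housed at 22 °C. That temperature is cool for a mouse, so the controls have been building up brown fat through their nerves. Poorly innervated depots receive less of that stimulus, and a real shortfall is expected. If she also wants to claim a defect independent of cold recruitment, she should rear both genotypes at about 30 °C from birth. She can use the same anesthetized assay for that cohort.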